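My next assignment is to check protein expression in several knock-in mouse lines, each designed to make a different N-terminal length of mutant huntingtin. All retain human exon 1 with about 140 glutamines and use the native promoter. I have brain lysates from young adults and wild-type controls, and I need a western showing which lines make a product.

Antibody choice matters most. I will probe with mEM48, initially diluted 1:50, for soluble fragment and aggregates, because a long repeat does not guarantee detection by 1C2 at these levels. I need nitrocellulose too, as PVDF may lose the fragment. Even the longer alleles may give just an exon 1-sized band, around 50 kDa on Tris-glycine gradients but possibly 100 kDa on Tris-acetate. A repeat-matched exon 1 lysate will locate it. Since this has not held uniformly across laboratories, I will test that lysate and wild type before calling any line negative.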